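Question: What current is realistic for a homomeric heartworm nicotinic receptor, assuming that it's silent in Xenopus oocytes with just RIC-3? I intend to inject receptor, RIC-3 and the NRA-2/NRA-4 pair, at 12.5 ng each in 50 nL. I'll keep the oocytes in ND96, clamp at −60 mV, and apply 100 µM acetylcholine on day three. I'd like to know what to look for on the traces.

Best answer: Notice that you're treating two factors as a unit because they belong together in nature. Natural partners cooperate at particular levels, with the rest of their machinery around them. Supply them in excess somewhere else, and together they may do less than either would alone.

Your unit is NRA-2 with NRA-4. Added to RIC-3 separately, either may bring a silent filarial receptor up to a few tens of nanoamperes, with better support for NRA-2. Added together, they can leave just a few nanoamperes, which is easily lost in noise. The partial complex probably disturbs assembly, but competition for translation could also explain it. The evidence is limited and noisy, and the pair can help receptors that already work, so I can't give you a firm number. Be prepared, though, for an almost flat trace that falsely suggests neither protein is any use.

Don't count on the two adding up, and don't reject either because the pair fails. Keep your doses, but inject separate groups with RIC-3 alone, RIC-3 plus NRA-2, and RIC-3 plus NRA-4. Include RIC-3 plus EMC-6 if you can, and a dependable related receptor as a control. Record 12 to 15 oocytes from each on the same day, as responses will vary, and check the best group in another batch. Return to the pair afterwards, and use it only if it gives more current than your best single addition.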